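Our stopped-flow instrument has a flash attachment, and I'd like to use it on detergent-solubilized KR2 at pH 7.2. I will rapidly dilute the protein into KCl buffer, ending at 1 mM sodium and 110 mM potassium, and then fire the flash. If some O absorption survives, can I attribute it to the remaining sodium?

Each trace reflects two simultaneous changes, since mixing lowers sodium and raises potassium. In conventional flash measurements on KR2 in detergent at your final conditions, KCl brings up a small O signal that is otherwise barely seen. Labs' findings are mixed, so test this on your instrument.

Repeat the dilution with KCl omitted, reaching identical sodium, pH and protein concentration, with the same delay and flash energy. Subtract that trace from the KCl trace. Report any difference as KCl-dependent, and reserve ion assignments for transport assays.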